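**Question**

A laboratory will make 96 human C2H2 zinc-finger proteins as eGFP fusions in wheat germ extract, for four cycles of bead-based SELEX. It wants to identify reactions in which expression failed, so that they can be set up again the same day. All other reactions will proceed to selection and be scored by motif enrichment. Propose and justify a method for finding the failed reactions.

**Model answer**

Fluorescence is the obvious choice, and it is an early sign, of a kind that overstates success when further requirements follow. An intact reading frame, for example, can belong to a bacterial enzyme inexplicably disabled by one extra amino acid. Similarly, a glowing zinc-finger preparation may yield no motif.

That error requires the sign to be taken as proof of function. Here it is asked only whether protein was made, which it can answer, and selection itself will decide function. The ordinary method is therefore sound. Read eGFP fluorescence in a plate reader against a reaction without template, repeat the reactions that sit at background, and take the rest into SELEX as planned.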